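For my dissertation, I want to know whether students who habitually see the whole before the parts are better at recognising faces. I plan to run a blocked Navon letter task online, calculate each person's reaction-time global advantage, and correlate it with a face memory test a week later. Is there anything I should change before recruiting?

A quick analysis could mistake an unstable score for an absent relationship. In young adults, Navon reaction-time bias looks respectable on split-half but retests near 0.4 after a week, which weakens trait correlations. Choose by retest instead. Single-match Kimchi-Palmer bias reaches about 0.7, despite a low split-half, although it measures something different from Navon bias. Since your question concerns a lasting habit, switch to 32 single-match trials shuffled with 32 free-choice trials, and correlate face memory with median correct local minus median correct global single-match time.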